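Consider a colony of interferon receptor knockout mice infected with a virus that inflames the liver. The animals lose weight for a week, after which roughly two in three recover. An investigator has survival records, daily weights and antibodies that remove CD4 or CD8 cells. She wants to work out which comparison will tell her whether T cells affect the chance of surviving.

Most people would first remove both subsets and compare with controls. To see what that measures, let control survival be S0, and let CD4 and CD8 depletion alone change it by a and b. Then

S(both) − S0 = a + b + I,

where I is the interaction. Because subsets can restrain each other and damage tissue, I can be positive enough to cancel two harmful effects. A difference of zero therefore cannot establish that a or b is zero.

Three unknowns require three comparisons, so run isotype, anti-CD4, anti-CD8 and combined groups together. Substitution gives

I = S(both) − S(anti-CD4) − S(anti-CD8) + S0.

Independent binomial variances add, so its standard error is approximately √[ΣS(1−S)/n]. Size the groups to detect a and b, and test each depletion against control by log-rank at 0.05/3.

Survival also counts a lingering illness as a success. Before dismissing T cells, maintain depletion, weigh daily and measure survivors' liver virus near three weeks.

The algebra permits cancellation, but evidence for it is narrow and models disagree. Check all three outcomes across your four groups.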